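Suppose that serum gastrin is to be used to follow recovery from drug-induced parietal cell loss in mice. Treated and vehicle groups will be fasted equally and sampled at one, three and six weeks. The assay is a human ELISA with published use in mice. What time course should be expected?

Physiology predicts a rise and then a decline, but the detector was developed for a different version of the target. Versions lacking the feature it recognises drop out of the total. Thus Mac-2 staining of arterial plaques overlooks macrophages without galectin-3, and unequal populations can look equal.

If mouse gastrin similarly escapes the antibodies, the curve may be flat, falsely suggesting recovery within a week. One human kit published for mice does miss established hypergastrinaemia, although recognition, sensitivity and serum background all remain possible causes.

A flat curve therefore needs a biological positive control as well as spike and dilution checks. First assay four mutants that cannot secrete acid and four matched normal mice. If their known difference vanishes or shrinks severely, measure the time course with a mouse-validated radioimmunoassay.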